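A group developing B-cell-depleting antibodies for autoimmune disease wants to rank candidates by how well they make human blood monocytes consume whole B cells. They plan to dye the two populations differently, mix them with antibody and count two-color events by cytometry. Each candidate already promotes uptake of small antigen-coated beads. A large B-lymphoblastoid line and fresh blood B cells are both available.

Consider what produces a true event. A monocyte must meet a target, bind its antibody coat and close around it. Call the successive conditional probabilities m, a and e. With background b, the positive fraction is approximately

F = b + m × a × e.

An irrelevant isotype estimates b, giving

S = F(test) − F(isotype) ≈ m × a × e.

We want to compare a, but can do so only if e is appreciably above zero. For a target too large to enclose, e approaches zero, and S vanishes however good the antibody is. Beads have their own e, so their uptake cannot validate the convenient line.

It follows that the small primary B cells should be the default. Coat them with antibody, add about three monocytes per target, pilot the incubation around three hours, and calculate S. Exclude attached cells with a surface B-cell stain, and use imaging to rule out nibbled fragments.

This argument extends limited, mixed evidence from HIV-infected T cells, where size remains a probable cause. Test it by measuring S for both targets together.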